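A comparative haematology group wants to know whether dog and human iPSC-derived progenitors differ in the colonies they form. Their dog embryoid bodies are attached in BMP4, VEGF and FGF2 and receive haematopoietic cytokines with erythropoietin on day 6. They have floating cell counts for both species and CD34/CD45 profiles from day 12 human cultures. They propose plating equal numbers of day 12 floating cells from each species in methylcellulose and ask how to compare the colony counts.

Floating cell counts reflect accumulated production, whereas progenitors are a passing stage. In these dog cultures, CD34+CD45+ cells emerge around days 6–7 and can disappear by day 9, while erythroid cells keep accumulating. A day 12 comparison would therefore confuse stage with species. Because progenitor yield equals viable cells times the double-positive fraction, measure both daily on days 5–9 to confirm this thinly documented window. Sort dog cells at their peak, probably day 7, and compare colonies per sorted cell with stage-matched human progenitors. The dog cells appear primitive, and differences may also reflect protocol.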